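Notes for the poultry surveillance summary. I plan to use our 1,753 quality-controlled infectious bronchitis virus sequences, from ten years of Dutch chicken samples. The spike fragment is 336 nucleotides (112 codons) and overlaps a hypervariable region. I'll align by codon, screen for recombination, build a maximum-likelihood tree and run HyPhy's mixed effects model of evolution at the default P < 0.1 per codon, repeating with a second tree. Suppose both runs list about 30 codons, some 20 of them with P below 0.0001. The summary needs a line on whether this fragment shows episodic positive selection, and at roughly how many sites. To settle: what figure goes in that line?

Let's start with what chance could give us. If none of the 112 codons were selected, P < 0.1 would yield roughly 11 hits, and probably fewer because this test tends to be conservative. That matters for the weakest ten on our list. At P < 0.0001, though, we expect about 0.01 false hits and have 20, all clearing the Bonferroni threshold of about 0.00045. Multiple testing cannot explain those.

Now we walk through what happened to the material. Reverse transcription, PCR and sequencing can introduce errors, primers can overwrite the ends, and any egg passage can select spike changes. But scattered errors affect synonymous sites too, primer sequence is normally trimmed during quality control, and passage would have to drive changes at many different codons. These might account for an odd site, but hardly twenty.

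Then we have the computational handling. Aligning a hypervariable region can pair unrelated codons, while recombination or a poor tree can make one substitution look like several. Codon alignment, the recombination screen and agreement between two trees limit these problems. A few sites beside gaps deserve a look, but most of our strong hits would have to be misaligned to overturn the result. Diversification is also what we expect in an exposed spike region under antibody pressure.

So our figure is about 20, and the line can read: "This spike fragment shows strong evidence of episodic positive selection at about 20 of 112 codons (P < 0.0001), with about 30 flagged at the more lenient default of P < 0.1."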